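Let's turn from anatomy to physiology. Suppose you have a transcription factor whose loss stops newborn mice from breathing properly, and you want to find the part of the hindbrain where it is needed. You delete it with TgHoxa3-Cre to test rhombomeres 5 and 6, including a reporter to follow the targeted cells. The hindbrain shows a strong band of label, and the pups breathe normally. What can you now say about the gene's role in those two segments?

You can speak only for the cells that lost the gene. This transgene acts in r5 and the front of r6, and it spares the back of r6. A whole population born there could keep the gene and keep the animal breathing. Your choice of driver could decide whether the mutant lives or dies.

So repeat the deletion with MafB-Cre, which takes in all of r6. Also put both drivers, and Egr2-Cre, separately onto one reporter. At about E11.5, the rear edge of the Egr2-Cre r5 stripe shows you where r6 starts, and you measure how far beyond it the others go. Do this yourselves, because the evidence for the exact edge is limited and your strain may differ.

Next, find the labeled fraction of your candidate neurons with each line. All three drivers mark r5 descendants. MafB-Cre and TgHoxa3-Cre mark rostral r6 descendants. If only MafB-Cre labels the cells, and only its mutants lose them, suspect caudal r6, once you have checked that the neurons don't turn on Cre after differentiating.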